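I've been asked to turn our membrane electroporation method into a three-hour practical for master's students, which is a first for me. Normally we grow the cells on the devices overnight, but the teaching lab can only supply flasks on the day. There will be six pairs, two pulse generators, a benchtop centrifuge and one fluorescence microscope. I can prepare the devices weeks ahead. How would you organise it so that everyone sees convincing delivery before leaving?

I'd spin the cells onto coated devices and deliver a fluorescent dye, which can be seen within minutes. Plasmid GFP won't appear in time, and mRNA is marginal. The main risk is that freshly spun cells seal less well than overnight cultures, so rehearse with the teaching lab's cells and centrifuge, checking that the devices fit a swinging bucket.

Make about 24 devices, three per pair plus spares, and store them dry. Choose the surface first, since plain or even fibronectin-coated polycarbonate can deliver poorly just after spinning. If you use polycarbonate, ask a cleanroom to add about 12 nm of alumina by atomic layer deposition at 90 °C, which probably helps cells seal sooner. The benefit is uncertain for your cells and dye, so compare it early with 0.01% poly-L-lysine, applied the day before for 30 minutes and rinsed well.

On the day, have students spin on enough cells for a single layer, roughly 2,000 per square millimetre, at 150 to 200 g for five minutes, then allow 20 minutes for attachment. Start from your usual pulse settings in rehearsal and fix them for the class.

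Put propidium iodide, at about 20 to 50 µg/mL, beneath the membrane. It fluoresces strongly on binding nucleic acids, so background is low. Since it also stains dead cells, remove it after pulsing, allow 15 minutes of recovery, and add 1 µM calcein AM for 15 minutes. Cells that are both red and green received dye and survived. Each pair should run a pulsed device, an unpulsed dye control and a voltage of their choice. Use gloves and covered electrodes.

Allow 20 minutes for briefing, 45 for harvesting, spinning and attachment, and 30 for pulsing, with three pairs per generator. The microscope is the bottleneck, so stagger the pairs and send each into staining as soon as they finish. Ten-minute imaging slots from about minute 105 leave 15 minutes for discussion. Preset the exposures and show the view on a screen.

If spinning proves unreliable in rehearsal, seed devices overnight in your own lab and carry them over warm. I'd bring a few anyway, so that a pair whose cells fail can still pulse and see delivery themselves.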